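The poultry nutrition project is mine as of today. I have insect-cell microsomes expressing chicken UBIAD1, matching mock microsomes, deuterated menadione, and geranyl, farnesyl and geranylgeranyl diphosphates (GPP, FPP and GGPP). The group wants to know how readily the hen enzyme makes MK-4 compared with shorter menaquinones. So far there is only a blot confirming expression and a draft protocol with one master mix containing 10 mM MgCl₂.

I need to take the magnesium out of that master mix, because it could decide the ranking for me. Human UBIAD1 in microsomes makes the most MK-4 from GGPP without a supplement, whereas its GPP and FPP reactions improve up to 30 mM. If chicken behaves similarly, the draft would flatter the short donors. I can't assume it does, since even the human findings are mixed.

I'll give each donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. My starting reaction will be 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, 5 µg protein and 100 nM of each substrate. After three hours at 37 °C, I'll stop with ethanol, add internal standard and extract into hexane for LC-MS/MS, running mocks alongside.

For GGPP, my fractional loss is 1 − (supplemented rate/unsupplemented rate). Magnesium goes back in only where it helps. This homologue also needs its own pH curve. I'll give the group both a common-buffer ranking and one at each donor's optimum, with magnesium concentrations attached.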